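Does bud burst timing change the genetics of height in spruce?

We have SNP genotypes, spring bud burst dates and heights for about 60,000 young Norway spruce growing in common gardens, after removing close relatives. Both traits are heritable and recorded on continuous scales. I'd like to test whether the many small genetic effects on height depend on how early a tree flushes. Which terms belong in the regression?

Multiply your interaction score by a polygenic score for bud burst, retain observed date as a main effect, and run the analysis both ways.

Standardize the traits and use 80% of the trees to estimate SNP and SNP-by-date effects on height, adjusting for date. These give S_add and S_int. An additive scan of date gives S_date. Include garden and population structure throughout. In the other trees, standardize the scores and test the product in:

**height ~ S_add + date + S_int + S_int×S_date + covariates.**

Then start again with date as the response, correcting for two directions.

Observed date is risky in the product because tree size might alter genetic effects on flushing. Date would then carry a genotype-by-height term, so height would end up predicting itself. Robust errors cannot repair the resulting biased slope.

You need S_date to predict flushing reasonably well, and you will still sacrifice power. Validation is largely simulation-based, so simulate absent and one-way interactions on your spruce genotypes before treating a lone significant direction as informative.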